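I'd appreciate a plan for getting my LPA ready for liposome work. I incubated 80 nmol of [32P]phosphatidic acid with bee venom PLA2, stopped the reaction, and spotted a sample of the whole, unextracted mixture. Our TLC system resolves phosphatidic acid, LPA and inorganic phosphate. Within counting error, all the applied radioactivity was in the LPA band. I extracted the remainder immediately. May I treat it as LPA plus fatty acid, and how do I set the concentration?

Yes, that description is justified. The time to doubt a clean LPA spot is when only the organic extract has been examined. Phosphatase activity in bee venom preparations can split LPA into unlabelled monoglyceride and radioactive phosphate, and extraction washes that phosphate away before the plate is loaded. Your sample went onto the plate before any phases were separated. Released phosphate would have been there to see, yet LPA accounted for the applied label. Dephosphorylation was therefore negligible in this digest.

Continue with the normal workup.

1. Take the amount formed as approximately 80 nmol of LPA, with an equal amount of fatty acid.

2. Count an aliquot of the extract to allow for sampling and extraction losses. Recovered LPA is 80 nmol × total extract counts / total input counts, with both corrected to the same date.

3. Evaporate the solvent and dissolve the lipid in the volume that gives your working concentration.

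4. Prepare the liposomes, including a comparison set with matching fatty acid.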